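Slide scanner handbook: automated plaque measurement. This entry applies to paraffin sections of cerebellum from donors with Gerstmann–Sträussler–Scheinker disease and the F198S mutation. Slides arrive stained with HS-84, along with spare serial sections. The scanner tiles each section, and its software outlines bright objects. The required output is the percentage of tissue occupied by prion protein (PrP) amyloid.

1. Hold the batch until you know what is bright. In this tissue, HS-84 can leave true PrP cores dark while lighting a rim that is probably amyloid-β (Aβ). The software could miss nearly all core area, even where tau is absent.
2. Scan serial sections stained with thioflavin S, a mid-region PrP antibody and an Aβ antibody for each donor. Terminal PrP antibodies miss cores. Keep formic acid off dye slides, because it disrupts amyloid.
3. Run known HS-84-positive tissue alongside, so that failed staining is recognisable.
4. Outline cores positive for both thioflavin S and PrP, then inspect HS-84 inside those outlines. A dye cannot reveal its own omissions. Unless it reproduces the cores, segment on thioflavin S.
5. Trim away Aβ-positive rims, because thioflavin S binds them too.
6. Export 100 × confirmed core area / sampled tissue area. List PrP antibody area separately, since it includes nonamyloid deposits.

The evidence for this dye failure is limited and qualitative, so keep the overlays from step 4 as your own check.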